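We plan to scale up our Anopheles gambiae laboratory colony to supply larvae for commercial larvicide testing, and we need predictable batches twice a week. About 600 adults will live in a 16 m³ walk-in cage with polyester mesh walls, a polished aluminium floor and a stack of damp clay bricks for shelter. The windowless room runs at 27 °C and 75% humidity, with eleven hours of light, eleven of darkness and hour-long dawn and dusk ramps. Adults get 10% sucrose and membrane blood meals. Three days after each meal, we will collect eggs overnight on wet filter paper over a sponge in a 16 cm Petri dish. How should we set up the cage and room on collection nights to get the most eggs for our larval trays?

My first thought is to put the dish on the floor before dusk and leave everything alone. The temperature and humidity are suitable, three days allows eggs to mature, and the dusk ramp and large cage should support mating. Wet paper over a sponge should stay moist overnight, and a 16 cm dish can serve a few hundred females visiting at different times.

But eggs laid aren't necessarily eggs collected. In a small cage, a gravid female can hardly miss the dish. In 16 m³ she has to find it, using moisture and visual cues, so I need to consider what else might seem like a puddle.

The damp bricks are one candidate, since this species lays on wet mud as well as water. They are useful shelter, though, and should compete mainly if they have wet films or seepage beneath them.

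The polished floor concerns me more. Females begin searching around dusk, when a horizontal mirror reflecting the dim lights could resemble a sheet of water vastly larger than the dish. Bare metal polarizes light less than water and gives off no vapor, which argues against a perfect illusion. Still, the air is already humid, and these females can drop eggs while hovering, so they need not discover that the surface is dry. Eggs scattered there would dry out and be easy to overlook, making the colony simply seem unproductive.

Could I remove the reflections by going straight to darkness? That is possible in a windowless room, but it also removes the twilight cue and the light that helps females locate the dish. Covering the metal deals with the reflection while keeping both.

I would therefore cover the whole floor with dry, matte, pale paper or sheeting on collection nights, and set the dish out before dusk on a matte black backing of its own size, away from the bricks. I would keep the climate, sugar and light ramps unchanged. My one additional precaution is to skip wetting the bricks that day so their surfaces are dry by evening. I expect more eggs in the dish and steadier batches, with moderate confidence, because losses to the floor are a risk I have inferred from the layout.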